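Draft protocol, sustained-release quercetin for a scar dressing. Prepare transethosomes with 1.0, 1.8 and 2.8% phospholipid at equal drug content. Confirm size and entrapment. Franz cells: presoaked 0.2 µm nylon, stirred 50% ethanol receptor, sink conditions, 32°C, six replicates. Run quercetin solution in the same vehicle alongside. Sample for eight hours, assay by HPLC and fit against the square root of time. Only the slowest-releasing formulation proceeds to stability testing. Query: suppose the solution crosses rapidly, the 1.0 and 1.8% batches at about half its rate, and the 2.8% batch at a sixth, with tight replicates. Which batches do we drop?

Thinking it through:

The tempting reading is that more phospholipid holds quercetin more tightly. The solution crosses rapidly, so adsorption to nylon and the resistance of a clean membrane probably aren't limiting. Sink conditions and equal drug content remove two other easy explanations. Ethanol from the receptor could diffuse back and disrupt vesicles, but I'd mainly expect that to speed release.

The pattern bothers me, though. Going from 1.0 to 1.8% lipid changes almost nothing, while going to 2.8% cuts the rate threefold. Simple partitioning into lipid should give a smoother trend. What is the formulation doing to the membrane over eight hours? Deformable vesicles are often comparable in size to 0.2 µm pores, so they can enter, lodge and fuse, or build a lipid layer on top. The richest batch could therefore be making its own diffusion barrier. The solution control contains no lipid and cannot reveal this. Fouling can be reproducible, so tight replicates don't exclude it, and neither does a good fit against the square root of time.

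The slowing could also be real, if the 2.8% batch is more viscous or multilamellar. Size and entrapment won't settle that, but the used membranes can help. Cutting them up and sonicating them in ethanol would show how much quercetin each batch left behind. That alone wouldn't give me the right ranking, though, so I also need the real formulations on a different material.

How much would I actually know from the proposed result? Only that the richest batch and nylon together deliver drug slowly. Clogging is a guess, as are vesicles sticking to the polymer and true sustained release. A membrane that passes free drug quickly could still selectively slow lipid-rich vesicles, perhaps enough to make the fastest batch look slowest. Selecting the biggest gap from the solution would reward that.

I would drop none yet. Compare all three batches and the solution on nylon and 0.2 µm PTFE, presoaked in receptor medium, measuring rate, lag and retained drug in six replicates. If nylon selectively slows the 2.8% batch and retains more drug, discard its ranking. Advance that batch only if it remains slowest on a membrane with low retention and short lags throughout.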